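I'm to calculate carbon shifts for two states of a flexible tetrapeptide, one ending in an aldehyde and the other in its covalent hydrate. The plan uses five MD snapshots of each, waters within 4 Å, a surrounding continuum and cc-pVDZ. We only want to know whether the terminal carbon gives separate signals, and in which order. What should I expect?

The small basis might draw objections, but I need only an ordering.

More interesting is that a few still frames stand in for a moving environment. That adds random spread, which can bury any difference of similar size. Between peptide conformations, five snapshots with explicit waters can lose most of the discrimination that continuum alone retains. Reports are mixed, so on that kind of job I'd check it both ways.

Is my difference small enough to bury? An aldehyde carbon lies near 200 ppm, and its hydrate near 90 ppm. The waters may well move individual values by a few ppm, but that cannot close or reverse a gap of roughly 100.

I'll leave the waters in, run the ten snapshots as specified, and expect two widely separated signals, with the aldehyde downfield.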